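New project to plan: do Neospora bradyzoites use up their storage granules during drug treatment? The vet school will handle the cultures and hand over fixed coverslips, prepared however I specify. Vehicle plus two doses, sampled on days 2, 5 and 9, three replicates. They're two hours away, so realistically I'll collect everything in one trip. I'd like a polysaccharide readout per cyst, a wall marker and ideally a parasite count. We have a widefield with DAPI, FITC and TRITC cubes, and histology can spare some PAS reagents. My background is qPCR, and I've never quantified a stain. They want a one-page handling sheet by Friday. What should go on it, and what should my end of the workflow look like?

I'd use fluorescent PAS in TRITC, a wall marker in FITC and DAPI for nuclei, all on formaldehyde-fixed coverslips. PAS distorts DNA staining, so count nuclei on a sister coverslip.

The sheet should say: "Use #1.5 coverslips, two per condition, day and independent replicate (54 total), plus six spares and a day 0 set. Rinse in PBS, fix in fresh 4% methanol-free formaldehyde for 30 minutes at room temperature, and wash three times. Store submerged in PBS with 0.02% azide at 4 °C in sealed, labeled plates. Do not use methanol, freeze or allow to dry. Record fixation times." Fixing and storing in cold methanol dims PAS fluorescence in Toxoplasma cysts and may do so in Neospora. Ask for staggered starts so everything is fixed together and storage time can't mimic depletion.

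At your end, permeabilize in 0.2% Triton for 10 minutes, then give one of each pair 0.5% periodic acid for 5 minutes, a rinse and Schiff (initially 1:10 in tap water) for 10 in darkness. Wash thoroughly, block, and add FITC Dolichos lectin. Give its sister lectin and DAPI only. Have spares mailed ahead to test this, diluting Schiff further if it swamps FITC. Dolichos staining tolerates PAS, but if your cysts label weakly, a cyst wall antibody is your fallback.

Stain each replicate together with a no-periodate control. Image 30 to 50 cysts per condition blind, chosen in FITC, at fixed, unsaturated exposures. In Fiji, measure area and background-subtracted mean and total PAS. Widefield nuclear counts are dependable only in small cysts. Treat cysts like technical qPCR wells, so your n is three.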